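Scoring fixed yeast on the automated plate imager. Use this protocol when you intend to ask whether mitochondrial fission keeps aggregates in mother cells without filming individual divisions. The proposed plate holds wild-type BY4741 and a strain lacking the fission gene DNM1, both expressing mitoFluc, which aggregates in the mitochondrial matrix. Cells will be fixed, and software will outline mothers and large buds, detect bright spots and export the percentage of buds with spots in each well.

1. Add a mitochondrial marker and save z-stacks. A table of spots omits organelle shape, which matters most here. In BY4741, dnm1Δ leaves mitoFluc aggregates mainly in nets, and fewer buds inherit them. Inspect some live cells too, because fixation can distort mitochondria.

2. Review shape and spot position before opening the percentages. A tubular mutant can be interpreted directly. When you find nets, as expected in this strain, draw no conclusion about fission yet.

3. Add wells of dnm1Δ fzo1Δ, which also lacks a fusion gene. It stays tubular and passes aggregates to more buds than wild type. Both mutants have stopped fission and fusion, so the single deletion alone gives false reassurance about retention without remodeling. Delete DNM1 first and integrate the reporter last.

4. Include dnm1Δ mgm1Δ if clustering is of interest. Aggregates still merge slowly in dnm1Δ fzo1Δ, whereas blocking inner membrane fusion by deleting MGM1 nearly stops clustering and gives the highest inheritance of these strains.

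5. Use the same expression scheme in every well. Constitutive expression reveals the inheritance defect, though wild type usually has only one or two aggregates. For clustering, induce with 1 µM β-estradiol, expect aggregates at about 90 minutes, and sample between 120 and 210 minutes. Watching individual mergers requires live cells.

6. Divide the number of buds with any aggregate by all buds scored, using one bud-size cutoff throughout. Then compare mother and bud pairs with equal total counts, because inheritance rises with aggregate number. Remember that a fixed image records presence in the bud at that moment.

7. Export every genotype with representative images. Only dnm1Δ lacks just a fission gene, and the fusion deletion may have its own effect on retention. Report the single mutant beside the doubles, and label their defects as consequences of losing both fission and fusion.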